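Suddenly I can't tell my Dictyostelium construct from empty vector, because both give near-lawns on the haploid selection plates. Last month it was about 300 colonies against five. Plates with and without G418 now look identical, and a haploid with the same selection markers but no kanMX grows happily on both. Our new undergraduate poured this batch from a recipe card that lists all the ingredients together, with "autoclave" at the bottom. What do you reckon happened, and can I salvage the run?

Your plates have no effective G418, as the haploid without kanMX shows. Given that card, it was probably autoclaved with everything else. It could also have been left out or underdosed, or the medium made with ammonium sulfate, which weakens G418 selection. Ask the student which bottles they used and when. Spores carrying the wild-type allele now grow and swamp any rescue, so last month's result is not in question.

The run is probably salvageable:

1. Repour using 1.7 g/L yeast nitrogen base without ammonium sulfate or amino acids, plus 1 g/L monosodium glutamate. Cool to about 55 °C before adding filter-sterilized G418 to 200 µg/mL, along with canavanine and any thialysine.
2. Test the batch with that sensitive haploid and a matching kanMX strain. If both still grow, replace the G418 stock.
3. Replate the leftover sporulation cultures, since spores keep for weeks at 4 °C.
4. If none remain, replica plate the lawns onto good plates, or wash them off and plate dilutions. That gives only a yes or no answer because the cells have already multiplied, so sporulate again for counts.

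Discard the rest of the batch and warn anyone who used it. Then rewrite the card with a separate section for additions after cooling, because anyone new would have read it the same way.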